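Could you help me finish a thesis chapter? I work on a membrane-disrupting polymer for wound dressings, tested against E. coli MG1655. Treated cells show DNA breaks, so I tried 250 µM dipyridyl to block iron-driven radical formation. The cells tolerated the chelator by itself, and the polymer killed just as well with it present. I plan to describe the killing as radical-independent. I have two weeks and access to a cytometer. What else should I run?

Spend the first week finding out whether dipyridyl actually lowered radicals in polymer-treated cells. Even a well-tolerated dose can worsen radical signal, DNA breakage and death when combined with a membrane-active agent. Unchanged survival might conceal protection cancelled by harm, though that is only an inference. Experience varies between compounds, so test yours.

Set up polymer and vehicle at 0, 250 and 500 µM dipyridyl from three or more independent cultures. Plate everything, and run hydroxyphenyl fluorescein cytometry with matching unstained samples. At each dose, take log10(vehicle CFU / polymer CFU).

Your claim gains support if fluorescence returns to baseline while killing continues. If both decline, radicals may be involved. If fluorescence holds or rises, the experiment cannot decide.

In the second week, omit dipyridyl and repeat both measurements in air and anaerobically. Grow the anaerobic starters without oxygen, purge the medium, and verify that an obligate aerobe cannot grow. Equal killing would show that reactive oxygen is unnecessary, though it could still contribute in air.

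For now, write that dipyridyl left killing unchanged, suppression was unverified, and the question remains open.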